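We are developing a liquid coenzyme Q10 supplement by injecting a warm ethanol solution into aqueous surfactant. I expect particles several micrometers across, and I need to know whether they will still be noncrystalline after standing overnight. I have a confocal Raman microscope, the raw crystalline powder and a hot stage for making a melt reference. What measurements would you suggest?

Most people would pick a band that separates powder from melt, then check that the particles look like droplets. Both observations can mislead. A crystal form outside your references can share the melt's band, as one does in dried (S)-ibuprofen precipitate. Wet spheres of that drug can also contain crystals, which seem to develop within the original droplets. Your compound may do neither, but the check is short.

Mount wet samples straight after injection and the next morning, taking the cloudy liquid separately from any cream or sediment. Record the full spectral range for individual particles, including 2850–3100 cm⁻¹, and compare it with melt, powder and a blank of ethanol and surfactant in water. Then turn those same particles between crossed polarizers. If a particle has a melt-like marker but lights up, or shows new or narrower peaks, set the marker aside and confirm by powder diffraction.

Take the formulation forward as noncrystalline overnight if the morning particles match the melt throughout and show no order.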